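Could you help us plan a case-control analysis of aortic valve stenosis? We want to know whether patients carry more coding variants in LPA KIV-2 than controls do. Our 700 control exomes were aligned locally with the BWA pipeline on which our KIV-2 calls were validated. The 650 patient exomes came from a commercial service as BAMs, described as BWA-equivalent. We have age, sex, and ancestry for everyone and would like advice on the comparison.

Before testing anything, remap the patients. Group each complete BAM by read name, convert to paired FASTQ, and align genome-wide using the controls' exact aligner, version, options, and reference. Only then extract KIV-2 reads and realign them to one unit.

The initial alignment determines which reads enter the repeat, and realignment cannot repair that selection. Because pipeline tracks disease status here, misplaced reads could masquerade as an association. Evidence on particular aligners is sparse, so trust "BWA-equivalent" only if a subset processed both ways yields matching calls. Otherwise, your validation does not cover the patients.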